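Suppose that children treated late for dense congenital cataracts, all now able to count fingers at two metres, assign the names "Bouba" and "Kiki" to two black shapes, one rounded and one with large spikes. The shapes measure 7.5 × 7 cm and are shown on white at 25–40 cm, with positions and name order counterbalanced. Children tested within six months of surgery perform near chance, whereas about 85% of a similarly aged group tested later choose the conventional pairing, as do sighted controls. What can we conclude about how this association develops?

My first worry is that eyesight may sharpen after surgery, so the later group might simply see the shapes better. For that to explain chance performance, the early group would have to be unable to tell spikes from lobes. Counting fingers at two metres implies roughly 20/600 acuity, which resolves detail of about half a degree. These shapes span about 10–17 degrees, and large spikes would span a few degrees. Blur would soften the tips, but the outlines should remain clearly different.

Could the presentation itself hide that difference? Black on white gives nearly maximal contrast, which protects against poor contrast sensitivity. The close distance adds defocus in eyes that cannot accommodate after lens removal, but roughly three dioptres would add under a degree of blur, still smaller than the spikes. Counterbalancing stops a favourite side or name order from creating the pairing, and the same spoken names evidently work in the later group.

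I also wonder whether the groups differed to begin with, since these are different children. Similar ages argue against simple maturation, and an incidental difference would have to be very large to separate chance from normal performance. Retesting the early group would establish the individual time course.

I would conclude that the visual Bouba–Kiki association is not ready to use when patterned sight begins, but develops with subsequent visual experience, even after deprivation throughout early childhood. Improved acuity is an unlikely explanation. The result leaves open whether children learn the correspondence afresh or learn to connect visual shape with an association already available through touch and hearing.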